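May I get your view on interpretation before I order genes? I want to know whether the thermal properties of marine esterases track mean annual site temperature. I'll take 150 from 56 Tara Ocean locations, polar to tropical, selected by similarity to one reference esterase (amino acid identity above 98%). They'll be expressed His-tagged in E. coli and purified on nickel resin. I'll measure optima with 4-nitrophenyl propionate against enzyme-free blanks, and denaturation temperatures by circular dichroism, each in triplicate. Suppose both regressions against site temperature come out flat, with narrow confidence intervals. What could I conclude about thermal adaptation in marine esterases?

Suppose the study reports no thermal adaptation and is wrong, despite clean blanks, pure proteins and reproducible melting curves. Those checks establish that each enzyme was measured properly. They cannot show whether the chosen enzymes were capable of revealing a trend, which points back to the selection step.

For an esterase of roughly 300 residues, identity above 98% allows only about five or six differences from the reference. The 150 genes would therefore be minor variants of one protein, and some might be identical. A single substitution can shift stability by several degrees, so a trend is possible, but most substitutions between such close natural relatives have small effects. Cold- and warm-adapted homologues usually differ at dozens to hundreds of positions, and communities also adjust through replacement of species and enzyme families. The filter excludes nearly all of that variation.

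For this to mislead, most of the thermal variation among marine esterases would need to lie outside that narrow cluster, which is almost certain. Finding the sequence at both polar and tropical sites doesn't rescue the design, since currents disperse organisms and a gene's presence doesn't establish local activity. Narrow confidence intervals are also expected when nearly the same protein is measured 150 times.

The flat regressions would show only that these close variants of one esterase have optima and denaturation temperatures that do not track site temperature. They would say almost nothing about marine esterases generally, and would probably appear even if adaptation were strong. The selection should change before any genes are ordered. A profile search across one or more esterase families, with near-duplicates collapsed at roughly 90% identity, would give suitably divergent candidates. Each family should be sampled across the temperature range, favouring sequences abundant at their sites, and the analysis should account for relatedness and shared locations.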